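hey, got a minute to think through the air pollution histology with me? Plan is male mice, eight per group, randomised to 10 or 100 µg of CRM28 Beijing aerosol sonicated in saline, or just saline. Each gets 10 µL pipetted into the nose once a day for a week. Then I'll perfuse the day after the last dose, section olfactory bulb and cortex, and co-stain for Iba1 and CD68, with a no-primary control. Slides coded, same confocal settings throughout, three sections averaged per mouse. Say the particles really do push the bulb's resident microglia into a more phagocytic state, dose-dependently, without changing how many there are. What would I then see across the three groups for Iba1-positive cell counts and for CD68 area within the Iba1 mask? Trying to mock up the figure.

Let's follow the signal from the nose to the graph. Some of each dose gets swallowed or inhaled, so tenfold more dust needn't mean tenfold more response, but we're granting that the bulb responds. Its microglia expand their lysosomal compartment and make more CD68. That should persist for a day after the seventh dose, and perfusion fixes it in place while flushing out circulating monocytes. Could handling and saline have raised the baseline already? Perhaps slightly, but every group gets both, and they would have to push CD68 near its ceiling to hide the effect. That's unlikely with a week of small instillations.

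Next we section, permeabilise and stain. CD68 is mostly on lysosomal membranes inside the cell, so it stays within the Iba1 outline. Ingested material or lipofuscin could add fluorescence there, but little dust is likely to reach the bulb, and young adults have little lipofuscin. No-primary sections from high-dose mice will show whether that background comes anywhere near the real staining.

Then we threshold, and the mask itself may change as cells brighten, thicken and retract their processes. We lose some fine branches, but most CD68 lies in the soma and thicker processes, which we keep. Mask growth would have to match the CD68 increase to flatten a percentage readout, which is unlikely with real lysosomal expansion. We can plot CD68 area per cell too. Counting somata keeps brighter branches from becoming extra cells.

So we draw two bulb panels, each with eight dots per group. Iba1-positive cells per mm² are flat across saline, 10 µg and 100 µg. CD68 area within the Iba1 mask starts above zero in saline, rises at 10 µg and is highest at 100 µg, with illustrative step sizes and some overlap. The example images show equal numbers of cells with progressively more or larger CD68 puncta. Cortex gets separate panels, since our premise doesn't predict its response.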